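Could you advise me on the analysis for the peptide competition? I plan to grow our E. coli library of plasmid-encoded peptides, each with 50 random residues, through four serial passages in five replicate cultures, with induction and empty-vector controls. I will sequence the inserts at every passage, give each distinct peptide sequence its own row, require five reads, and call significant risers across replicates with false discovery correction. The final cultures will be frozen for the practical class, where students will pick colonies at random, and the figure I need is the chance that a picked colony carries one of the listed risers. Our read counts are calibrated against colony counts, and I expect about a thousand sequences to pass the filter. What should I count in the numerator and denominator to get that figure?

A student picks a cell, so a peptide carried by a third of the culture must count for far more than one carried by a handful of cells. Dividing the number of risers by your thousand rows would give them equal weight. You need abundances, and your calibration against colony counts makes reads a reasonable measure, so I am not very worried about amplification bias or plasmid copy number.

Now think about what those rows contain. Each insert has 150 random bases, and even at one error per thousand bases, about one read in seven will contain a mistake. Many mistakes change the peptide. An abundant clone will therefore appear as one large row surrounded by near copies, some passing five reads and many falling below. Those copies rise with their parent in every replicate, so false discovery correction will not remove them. Does that affect the figure you need? It would if you were estimating how often an independent random peptide rises, because one clone could then be counted as many successes. But you want a share of cells. Adding up several related rows counts each read only once, and your calibration against colony counts already ties those reads to what grows on a plate, so miscalled bases should not be a material problem. You can keep your rows and call the risers as planned.

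For the numerator, sum the final-passage reads of every listed riser. For the denominator, use all final-passage reads from the same culture, including those below the five-read threshold, since rare clones also form colonies. Calculate this separately for each culture and quote the value for the one the students will plate. If they pick from several, weight each fraction by the number of colonies picked from that culture. That is the chance that a picked colony carries a listed riser.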